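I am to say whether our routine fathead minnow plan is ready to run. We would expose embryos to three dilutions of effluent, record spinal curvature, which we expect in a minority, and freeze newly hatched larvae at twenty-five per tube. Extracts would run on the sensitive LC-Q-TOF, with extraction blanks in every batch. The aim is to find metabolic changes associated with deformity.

Background contamination is what people usually query, but the blanks will let us filter that out. What bothers me is that animals we can tell apart end up sharing a measurement. Any change restricted to one component gets watered down, or even outweighed, by the rest. I remember a ribosome assembly protein in plants whose bound fraction can increase while its fluorescence, counting free and bound together, drops for reasons nobody knows.

If straight minnows are metabolically near normal, they will swamp the curved ones. We would underestimate the changes we want and lose their link to deformity.

So I won't approve it yet. One zebrafish larva of 96–120 hours can match ten for quality-filtered features, though reports conflict, and I can only suspect that minnows will do likewise. I'll request a pilot of one, two and ten larvae, each tube extracted in 500 µL of 80% isopropanol. If singles keep the coverage we need, we'll run 8–12 individually scored fish per condition, curved and straight, and pool spare controls solely for quality control.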